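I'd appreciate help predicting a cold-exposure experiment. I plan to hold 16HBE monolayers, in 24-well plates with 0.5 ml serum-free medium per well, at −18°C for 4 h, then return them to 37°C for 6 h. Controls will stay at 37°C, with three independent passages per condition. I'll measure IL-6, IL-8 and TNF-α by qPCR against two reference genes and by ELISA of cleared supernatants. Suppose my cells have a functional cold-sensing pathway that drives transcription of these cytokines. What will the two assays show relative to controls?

The first consideration is what −18°C does to the medium. It freezes at about −0.5°C, and 0.5 ml in a plastic well will cool below that in roughly tens of minutes. Some wells may supercool temporarily, but most should freeze well within four hours. Ice concentrates the remaining salts, dehydrates cells and damages membranes, with no cryoprotectant to limit the injury. Thawing adds osmotic stress, so extensive death and detachment are likely.

That damage is large enough to overwhelm the intended signal. Transcription effectively stops while frozen, and only survivors can respond during recovery. Ruptured cells release whatever cytokine they already contain, and clearing the supernatant does not remove it. These stores are usually small, whereas controls keep secreting throughout. Survivors may also induce IL-6 and IL-8 in response to released IL-1α and other damage signals, independently of cold sensing.

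The likeliest qPCR result is sharply reduced RNA yield and late Cq values for both reference genes, making fold changes unreliable even if they appear increased. ELISA will probably show IL-6 and IL-8 at or below control levels, with TNF-α near the detection limit, although partly surviving wells could show injury-driven increases. Neither assay would demonstrate the cold-sensing pathway. The exposure should instead use nonfreezing temperatures, such as +18°C, in pH-controlled medium, with LDH release and viable cell counts measured alongside. Blocking or knocking down the suspected sensor would then test specificity.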